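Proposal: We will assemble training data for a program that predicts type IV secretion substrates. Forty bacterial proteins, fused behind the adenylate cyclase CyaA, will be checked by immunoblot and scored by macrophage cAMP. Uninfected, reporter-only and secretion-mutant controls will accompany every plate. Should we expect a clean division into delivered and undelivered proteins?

Review: Most readers will worry about the macrophages' own cAMP, but your controls account for that. My concern is that a single attachment site speaks for every protein. A large appendage can spoil folding or cover a contact, and sensible structural reasoning may not reveal where it is harmless. In fluorescent sensors built from hinged proteins, the most mobile loops look ideal for the labels, yet the barely moving ends can work better, probably because bulky insertions disturb the protein.

Your apparently ideal site is the N-terminus, away from the typical C-terminal secretion signal. Expect trustworthy positives, but negatives that may include an unknown number of substrates. The program would learn those errors.

Some substrates are delivered efficiently only when CyaA follows them, and even a shared domain doesn't predict the better end. Please budget eighty constructs, covering both orientations with the same promoter and backbone. Accept either orientation's controlled positive. Keep proteins tested only one way out of the negative set, whatever their blots show, and label expressed double negatives "translocation not detected".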